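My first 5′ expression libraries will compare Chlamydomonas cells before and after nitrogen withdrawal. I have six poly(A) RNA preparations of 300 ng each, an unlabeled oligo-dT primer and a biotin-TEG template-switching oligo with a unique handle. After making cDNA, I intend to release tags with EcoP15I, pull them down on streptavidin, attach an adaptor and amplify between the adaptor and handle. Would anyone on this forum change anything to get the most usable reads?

Replace the unlabeled primer with one carrying 5′ biotin-TEG, so that both of your oligos have it. Unlabeled oligo-dT can end up in side products that travel with real tags through the preparation, and modifying its 5′ end makes them less abundant. Discarding those reads afterward cannot recover the sequencing capacity they consumed.

From its 5′ end, the replacement should have biotin-TEG, an EcoP15I site and a 20-base oligo-dT stretch. Add it and the switching oligo at about 1.2 µM apiece. Both primers in the short PCR before digestion, about three cycles, should also carry biotin-TEG.

It may seem that labeling both ends defeats the pulldown. In your design, though, amplification provides a second selection, because exponential growth requires the unique handle and poly(A)-end pieces lack it. You could not count on this with a shared handle or with beads as your only selection.

This advice rests on slim, qualitative evidence. Since you already own the unlabeled primer, try both versions on one RNA preparation and compare the percentages of raw reads matching the primer on either strand.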